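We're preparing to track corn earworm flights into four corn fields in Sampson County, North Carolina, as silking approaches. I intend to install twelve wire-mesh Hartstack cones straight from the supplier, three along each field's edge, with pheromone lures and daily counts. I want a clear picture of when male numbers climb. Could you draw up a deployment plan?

Cones straight from the supplier will be bare mesh, and that will cost you moths. Earworm males rely partly on eyesight during their night flights, and along North Carolina corn, a trap jacketed in white cheesecloth gets more of them. The multiplier can be about 1.4, 1.8 or even five. We can't yet say what governs it, so treat fivefold as a bonus if it comes.

First, obtain white and yellow cheesecloth, dyed and fixed, then laundered without detergent. Include yellow because it can tie with white or come out ahead. Pass over green, whose edge on bare mesh is inconsistent. Avoid substituting spray paint, as its odor could hamper trapping, though the support for that is only anecdotal.

Second, jacket four traps in each color and keep four as delivered. Above all, make each jacket cover the cone plus the collector. You get no clear return from doing only the top in cloth. Should your crew prefer to avoid fabric, white plastic tops can give about twice the bare catch.

Third, treat each field as a block, with one white, one yellow and one bare trap at 20 m intervals. Begin the comparison once moths are arriving steadily. The advantage hasn't been demonstrated in sparse populations, so I wouldn't promise earlier detection of the first few migrants.

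Fourth, run six nights, cycling the traps through the positions nightly and switching lures between them. This separates the jacket's effect from those of placement and bait. For each night, calculate the percentage of all males that each design contributed.

Fifth, note the design beside every count you circulate. Action thresholds built on bare traps can't be taken for granted with jacketed ones.

Then standardize before silking. Equip all four fields with a jacket that regularly finishes ahead of bare mesh, or remove the jackets if neither color manages it.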